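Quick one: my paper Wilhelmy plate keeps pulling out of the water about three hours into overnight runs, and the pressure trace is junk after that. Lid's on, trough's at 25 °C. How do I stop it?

Most likely evaporation is dropping the level below a plate that's barely immersed. Start with it 2 to 3 mm into the water, soak it for 30 minutes before zeroing, and put dishes of water or wet tissues under the lid. Cover gaps and block drafts, especially if the room is cooler than the trough.

Three hours is quick with a lid on, so check for a leak too. Water under the rim or a loss of several tenths of a millimetre per hour points that way. Clean and dry the edges, and fill slightly less.

If the level still falls, feed water in behind the barriers with a syringe pump at the measured loss rate. Run one night on clean water too, since a falling level causes buoyancy drift even before the plate detaches.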